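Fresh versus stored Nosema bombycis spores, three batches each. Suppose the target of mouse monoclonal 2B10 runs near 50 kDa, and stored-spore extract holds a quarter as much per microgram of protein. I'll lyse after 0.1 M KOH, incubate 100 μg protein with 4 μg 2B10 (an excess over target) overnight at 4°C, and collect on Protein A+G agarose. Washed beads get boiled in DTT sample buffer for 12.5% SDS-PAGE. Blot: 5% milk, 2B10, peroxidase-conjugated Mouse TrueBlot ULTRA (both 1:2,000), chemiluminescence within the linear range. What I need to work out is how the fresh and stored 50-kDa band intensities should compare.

My first concern is that the antigen runs where the antibody's heavy chain will. Boiling 4 μg of 2B10 in DTT releases roughly 2.7 μg of heavy chain at about 50 kDa, equally in both samples. A conventional anti-mouse secondary would detect it and flatten the difference. A background merely equal to the stored-spore signal would turn 4:1 into 5:2.

But the secondary here is TrueBlot, which preferentially recognizes native mouse IgG. It should see the intact 2B10 used to probe the membrane and largely ignore the reduced, denatured chains from the beads. Thorough boiling with fresh DTT provides the condition it needs, so I expect little heavy-chain signal. Protein A or G shed from the beads could also bind the blotting antibodies, but the ligand is covalently attached, and enough would have to escape, refold and run at this position to rival the antigen. I would not expect that to dominate. A mock precipitation containing antibody and beads without extract would show either background.

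Next I ask whether capture preserves the ratio. If the antibody were limiting, both samples could fill it and look alike, but it is in excess, so overnight incubation should recover a similar fraction from each. Incomplete recovery then cancels in the comparison. The fourfold difference is already defined per microgram of extracted protein, so I need no further correction for how readily fresh and stored spores open after KOH.

With equal protein inputs, equal portions of eluate loaded and detection in the linear range, I expect the fresh 50-kDa band to be about four times as intense as the stored band. After background subtraction, the stored batches should read about 25% of the fresh ones.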